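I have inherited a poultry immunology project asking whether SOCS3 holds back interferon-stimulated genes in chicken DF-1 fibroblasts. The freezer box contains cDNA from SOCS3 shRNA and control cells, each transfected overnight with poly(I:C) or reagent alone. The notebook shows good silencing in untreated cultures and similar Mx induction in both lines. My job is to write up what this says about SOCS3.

Was SOCS3 still silenced when these cells were lysed? Stimulation can undo an shRNA knockdown without shifting expression in controls. I don't know whether that happens in chicken cells, so I'll run SOCS3 on the same cDNA used for Mx.

Taking ΔCq as SOCS3 minus reference, I'll work out the fraction left, 2^−(ΔCq_knockdown − ΔCq_control), with and without poly(I:C). If it climbs close to 1 with treatment, the matching Mx values cannot rule out a role for SOCS3. I would then ask again using CRISPR knockout cells.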